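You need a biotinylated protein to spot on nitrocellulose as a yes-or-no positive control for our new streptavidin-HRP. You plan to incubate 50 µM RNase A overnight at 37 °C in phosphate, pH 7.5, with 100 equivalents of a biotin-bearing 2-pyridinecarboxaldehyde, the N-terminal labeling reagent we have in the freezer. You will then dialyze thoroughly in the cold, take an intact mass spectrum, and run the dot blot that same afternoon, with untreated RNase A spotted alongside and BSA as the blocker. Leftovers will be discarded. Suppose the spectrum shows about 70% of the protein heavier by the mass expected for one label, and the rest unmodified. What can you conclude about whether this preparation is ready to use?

RNase A at 50 µM is about 0.7 mg/mL, so a one-microliter spot contains 50 picomoles of protein and, at 70% labeling, about 35 picomoles of biotin. Streptavidin-HRP ordinarily detects femtomole amounts. Even if only one percent stayed on the membrane and remained accessible, you should have ample signal. The unmodified fraction therefore hardly matters, nor does a modest difference in how the two forms ionize.

A single addition is also what this reagent should give. It cyclizes with the N-terminal amine and the neighboring backbone amide, whereas lysine side chains form only transient imines that should disappear during dialysis. A clean single adduct surviving that treatment is good evidence for the intended attachment, and your control does not depend on its exact position anyway.

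The ring can reopen and release the label once excess aldehyde is removed. I would expect that loss to take many hours to days at 37 °C, and considerably longer in the cold. Your spectrum comes after dialysis, so it already includes any loss up to then, and only a few hours at room temperature remain. Even losing half the label would leave a strong spot. Slow reversal could matter for a stored standard, but you are discarding the leftovers.

Free reagent starts at 5 mM and could in principle compete for streptavidin. However, three equilibrated dialysis changes of several hundredfold each would bring it to nanomolar levels or below, and blocking and washing remove more. BSA avoids the biotin that comes with milk. RNase A has no peroxidase activity of its own, and although it is basic and might attract some conjugate nonspecifically, your untreated spot would reveal that.

With that spectrum, I would call the preparation ready, and I am very confident it is adequate for a yes-or-no test. Spot about a microliter beside the same amount of untreated protein that afternoon, as planned. If the conjugate and substrate are working, you should see a strong labeled spot next to a blank or nearly blank one, with no need for further labeling or purification.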